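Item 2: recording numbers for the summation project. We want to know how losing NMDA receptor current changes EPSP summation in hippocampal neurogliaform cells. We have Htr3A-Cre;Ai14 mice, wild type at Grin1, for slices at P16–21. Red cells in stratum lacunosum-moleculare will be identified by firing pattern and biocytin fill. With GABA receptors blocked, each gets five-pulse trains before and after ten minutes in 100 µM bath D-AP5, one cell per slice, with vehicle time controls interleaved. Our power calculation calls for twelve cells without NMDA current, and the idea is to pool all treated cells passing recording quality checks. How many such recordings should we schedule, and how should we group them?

The number to schedule depends on whether every treated cell can be counted as lacking NMDA current. Here Cre only switches on the red label, and the block comes from the bath, so incomplete recombination or lingering receptor protein cannot create an unaffected subgroup. Ten minutes in 100 µM D-AP5 should essentially abolish synaptic NMDA current in a normally perfused slice. There is no reason to inflate the sample for cells that escape treatment.

Suppose summation falls after the drug. Rundown or dialysis could do that, but the interleaved vehicle recordings cover the same interval. Altered inhibition is excluded by the GABA receptor blockers, and using one cell per slice prevents carryover. Htr3A-Cre labels several interneuron types, but firing pattern and morphology address that. Bath application also blocks receptors on other cells, so the result describes acute NMDA receptor blockade in the slice, with a postsynaptic site likely but not proven. That affects the wording of the conclusion and leaves the numbers alone.

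Suppose instead that summation barely changes. Failed block is unlikely at this concentration, and a small NMDA contribution at the recorded voltage would be a real answer for those conditions. Some cells will probably change more than others, but sorting them into responders and nonresponders would select on the outcome and exaggerate the effect. Each cell supplies its own baseline, which already absorbs much of the variation in starting summation. Confirming the block separately in every cell would lengthen the recordings for little gain.

Schedule enough to obtain twelve D-AP5 recordings that pass your identity and quality criteria, replacing only those that fail. If your usual yield were three in four, for example, that would mean about sixteen attempts. Pool all twelve as one treated group, and keep the interleaved vehicle cells as a separate group, at the size your power calculation assumed or twelve if it did not specify. Compare the before-and-after change between those two groups. Your pooling plan is sound as it stands.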